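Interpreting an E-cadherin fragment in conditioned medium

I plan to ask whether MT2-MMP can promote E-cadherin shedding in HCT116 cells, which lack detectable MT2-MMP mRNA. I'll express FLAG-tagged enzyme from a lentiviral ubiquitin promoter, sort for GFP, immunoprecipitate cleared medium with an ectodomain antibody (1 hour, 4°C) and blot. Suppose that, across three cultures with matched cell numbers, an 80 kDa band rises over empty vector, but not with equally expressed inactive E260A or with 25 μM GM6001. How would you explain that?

Full-length E-cadherin runs at about 120 kDa, and cleavage just outside the membrane releases an ectodomain of about 80 kDa. A band of that size, captured from cleared medium by an ectodomain antibody, is what shedding should produce. Intact protein carried over on cell debris would run higher, and matched cell numbers mean that the increase is not simply due to having more cells.

Could forced expression be driving cleavage that the enzyme would not produce at its natural level? That would matter if you were claiming that endogenous MT2-MMP accounts for shedding in a particular tissue. Your question is whether it can promote shedding, and adding it to cells with no detectable expression tests exactly that. The E260A cells also carry the same amount of tagged protein and have been through the same transduction and sorting, yet show no increase. Neither the burden of expression nor the tag therefore explains the band, and the expression level does not alter your conclusion.

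The two controls point to the same mechanism. E260A removes the glutamate that activates water at the catalytic zinc, so its failure shows that MT2-MMP's own proteolytic activity is required. GM6001 binds the active-site zinc of metalloproteinases, and its suppression of the increase supports that requirement independently. Any basal band in the empty-vector lane would reflect the cells' own sheddases, such as ADAM10. The simplest route for the additional fragment is that membrane-anchored MT2-MMP cuts E-cadherin itself, although activation of an intermediate protease would give the same pattern.

The explanation is that MT2-MMP promotes E-cadherin shedding in HCT116 cells through its catalytic activity, releasing the soluble 80 kDa ectodomain into the medium.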